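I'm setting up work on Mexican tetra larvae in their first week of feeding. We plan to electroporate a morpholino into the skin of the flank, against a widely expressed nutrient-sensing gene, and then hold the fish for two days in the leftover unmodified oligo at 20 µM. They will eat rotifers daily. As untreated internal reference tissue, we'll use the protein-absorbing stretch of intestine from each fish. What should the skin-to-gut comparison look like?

Your reference counts as untreated only because you won't force anything into it. However, it will be exposed to the reagent, and its normal job is to engulf dissolved material. With enough of that traffic, a compound can reach its target despite being largely held in endosomes.

This happens in 6 dpf zebrafish, where plain morpholino in the water partly knocks down genes in pinocytic mid-intestinal enterocytes. Many fish larvae have a similar segment, and your tetras will be swallowing oligo for two days. I suspect that the target will fall in your reference as well, although I can't say that it does in this species. If so, the ratio will understate the skin knockdown, and you might abandon an electroporation that works.

Use skin from siblings electroporated with a control oligo as your reference, and let the fish recover in clean water. Then test the gut question separately, because it may give you a handy method. Soak unelectroporated larvae in 20 µM targeting or control oligo for 48 hours, and measure the target in the absorptive segment alone. A fluorescein-tagged oligo should show you which stretch to collect. If you find a partial decrease there, you can study that tissue by soaking for 24 hours before a challenge and throughout it.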